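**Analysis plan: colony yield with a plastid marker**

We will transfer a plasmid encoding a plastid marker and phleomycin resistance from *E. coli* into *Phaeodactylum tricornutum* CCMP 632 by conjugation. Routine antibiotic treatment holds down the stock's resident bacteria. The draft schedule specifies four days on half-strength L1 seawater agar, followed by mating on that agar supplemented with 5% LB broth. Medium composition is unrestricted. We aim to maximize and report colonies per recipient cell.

**Amendment.** The growth plates will also contain 5% LB. In antibiotic-maintained CCMP 632, four days on this medium more than doubles the cell harvest and more than doubles the colonies obtained per cell. The draft would forfeit over half the attainable colonies, even with the same number of diatoms in each mating.

**Procedure.** Recipients will grow on 1% agar with half-strength L1 and 5% LB at 18°C, with 14 hours of light daily. On day four, we will adjust them to 5 × 10⁸ cells/mL and mix 200 µL with 200 µL of concentrated donor carrying our plasmid and the helper pTA-MOB. Mating will take place on fresh plates of the same medium for 90 minutes at 30°C in darkness. After two days of recovery under growth conditions, a recorded fraction will go onto LB-free half-strength L1 agar with 20 µg/mL phleomycin.

**Calculation.** After 7–10 days, we will divide each colony count by the fraction plated and by the 10⁸ input diatoms. Harvest per growth plate will be reported separately.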